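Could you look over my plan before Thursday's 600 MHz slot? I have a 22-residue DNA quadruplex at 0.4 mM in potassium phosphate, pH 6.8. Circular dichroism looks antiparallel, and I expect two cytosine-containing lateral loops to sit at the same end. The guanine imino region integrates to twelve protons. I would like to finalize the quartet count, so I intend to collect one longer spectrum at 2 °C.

Spend Thursday on a pH series. Those cytosines could pair over a quartet, where protonation exchange can hide its four iminos near neutrality, even in the cold. Without reannealing, record your sample at 25 °C near pH 7.2, 6.5, 5.8, 5.0 and 4.5. At the fullest point, probably below 6, divide the conformer's Hoogsteen imino area by four times its one-proton area. Sixteen protons would mean four quartets. This effect is not established for every fold, so check that the aromatic fingerprint and conformer ratios persist before applying the count to pH 6.8.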